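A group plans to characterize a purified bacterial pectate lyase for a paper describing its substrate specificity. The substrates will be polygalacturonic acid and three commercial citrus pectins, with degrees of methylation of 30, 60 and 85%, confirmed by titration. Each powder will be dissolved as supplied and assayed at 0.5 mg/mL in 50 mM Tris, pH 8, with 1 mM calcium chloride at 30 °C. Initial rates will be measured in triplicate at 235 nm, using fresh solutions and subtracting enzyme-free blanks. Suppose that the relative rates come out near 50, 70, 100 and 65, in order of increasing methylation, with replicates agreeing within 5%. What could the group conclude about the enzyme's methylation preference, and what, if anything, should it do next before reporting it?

The tempting reading is that the enzyme prefers intermediate methylation, since the 60% pectin reacts fastest.

Scatter of 5% cannot explain differences this large. Spontaneous elimination of methylated pectin at pH 8 is covered by the blanks, fresh solutions and initial rates limit ester loss, and titration rules out mislabelled methylation.

Degree of methylation, however, is a ratio, and does not say how much of each powder is substrate. Commercial pectins vary in water, salts and neutral sugars, and some are blended with sugar, so equal masses may supply unequal amounts of galacturonan. That matters unless the enzyme is saturated, which has not been shown. Chain length, acetylation and ester distribution may also differ, and replicates would faithfully reproduce all these biases.

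Calcium adds another risk. At 1 mM it could aggregate polygalacturonic acid, which also binds more of the calcium needed for catalysis. Its low rate might therefore reflect the assay conditions.

For now, the group can conclude that the enzyme cleaves all four preparations and is fastest on this particular 60% pectin under these conditions. Attributing that ranking to methylation requires substrates that are otherwise alike.

Before reporting a preference, the group should prepare a series from the 85% pectin by graded alkaline de-esterification in the cold, dialyse and retitrate the products, and compare rates at equal measured galacturonic acid concentration. Two precautions are worthwhile: confirming by size-exclusion chromatography that chain lengths remain comparable, and repeating the comparison at lower and higher calcium. Tolerance of substantial methylation will very probably hold, but whether the optimum stays near 60% is an open question.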